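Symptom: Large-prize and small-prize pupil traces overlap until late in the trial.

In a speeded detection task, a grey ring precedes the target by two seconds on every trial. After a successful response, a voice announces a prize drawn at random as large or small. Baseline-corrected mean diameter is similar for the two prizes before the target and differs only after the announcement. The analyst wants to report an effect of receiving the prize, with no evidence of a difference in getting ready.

Diagnosis: This pattern is expected, and the proposed reading is sound.

Similar pre-target means deserve suspicion when a cue reveals the stakes ahead of a predictable target. Effort may then rise so late that the slow pupil shows a difference in its rate of dilation before much appears in its size. In this task, however, the ring is always the same and the prize is drawn after the response. Participants cannot prepare differently for an amount they do not know, so there is no hidden prize effect on preparation to recover.

Action: Continue with mean diameter. Align successful trials to the announcement and subtract the average of the preceding 500 ms. Take the mean over a window chosen independently of the prize difference, such as 0.5 to 2.5 seconds, and compare prizes within participants. As routine checks, confirm that the announcements are similar in loudness and length and that blink losses are comparable.

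Reporting: Describe the result as a response to the outcome. State that this design does not test whether expected reward changes preparation.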